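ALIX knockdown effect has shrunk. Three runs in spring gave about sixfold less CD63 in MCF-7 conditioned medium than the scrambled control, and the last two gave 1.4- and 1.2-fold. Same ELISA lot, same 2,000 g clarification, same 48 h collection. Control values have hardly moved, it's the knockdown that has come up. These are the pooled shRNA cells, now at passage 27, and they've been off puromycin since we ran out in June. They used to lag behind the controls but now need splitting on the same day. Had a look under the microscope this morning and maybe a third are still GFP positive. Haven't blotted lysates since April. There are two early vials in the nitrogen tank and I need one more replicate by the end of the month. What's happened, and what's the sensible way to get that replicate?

Your pool has most likely been overgrown by cells with little or no knockdown. Without puromycin, cells that lost or silenced the construct had a growth advantage, which explains both the faster growth and the loss of GFP. The numbers fit too: if a third of the cells still release sixfold less CD63 and the rest are normal, you would see about a 1.4-fold reduction overall.

I'd get the replicate from an early vial.

1. Order or borrow puromycin today and thaw one vial, keeping the other in reserve. Thaw a similarly early scrambled control if you have one, and otherwise reselect the current controls alongside.

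2. Allow 24 to 48 h for recovery, then select at your original dose for about five to seven days. Include parental MCF-7 cells to confirm that the new stock kills.

3. Check that nearly all cells are GFP positive, and blot for ALIX against scrambled and the passage 27 pool. Restored knockdown in the thawed cells, with ALIX largely back in the old pool, confirms the explanation.

4. Freeze several vials as soon as you have enough cells.

5. Run the 48 h collection as in spring, matching whether puromycin was present. Count the cells at harvest, since the knockdown will probably lag again, and keep lysate from those same dishes.

Allow two to three weeks. If puromycin is delayed, use the early cells promptly without it, provided GFP and the blot look right. If both vials fail, sort the GFP-positive cells or reselect the current pool, though surviving selection doesn't guarantee knockdown. Fresh transduction is cleaner if time allows.

Keep the two weak runs on record, and if you exclude them, give the loss of knockdown as the reason, backed by the blot.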